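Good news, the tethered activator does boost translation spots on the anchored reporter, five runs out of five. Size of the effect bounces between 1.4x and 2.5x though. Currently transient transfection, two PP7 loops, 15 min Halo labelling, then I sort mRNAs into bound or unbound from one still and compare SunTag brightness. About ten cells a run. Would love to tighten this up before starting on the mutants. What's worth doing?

I'd first replace the single still with a short movie. Two loops recruit only a few dyes, and PP7 coat protein can leave a loop within seconds and be replaced, so one frame can misclassify an mRNA while translation reflects the previous several minutes. That dilutes the effect by an amount that varies with expression and labelling. Five out of five is encouraging, though, and your spread isn't surprising with ten cells a run.

In order, I would do the following:

1. Score occupancy over time. Start with a frame every 2 seconds for 5 minutes, using 500 ms Halo exposures to blur unbound protein. Measure Halo at each mRNA position, and plot SunTag brightness against the fraction of time bound. Allow a lag of a few minutes for ribosomes to load. If you want two classes, count an mRNA as recruiting if it colocalises for at least 8 seconds at least once, and check that cutoff on a loopless reporter, since your fusion may exchange at a different rate.

2. Check that labelling saturates, since unlabelled activator makes bound mRNAs look unbound. Compare your 15 minutes with an hour at 100 to 200 nM, then chase with a second Halo colour to reveal anything missed.

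3. Narrow the expression range. Fix the time after transfection and accept only cells within a preset window of diffuse Halo and scFv signal. For a long mutant series, stable integration at one site is worth the weeks.

4. Image 25 to 30 cells per condition. Calculate the ratio within each cell and treat runs as your replicates. Report the fraction translating separately from the brightness of translating spots.

5. Include coat protein with Halo alone as your baseline, and run wild type alongside every batch of mutants so you can normalise to that day.

Before changing anything, bootstrap the cells in your existing runs. If the intervals are wide enough to explain 1.4x to 2.5x, more cells is your cheapest gain. If the ratio follows Halo brightness, prioritise expression.

If bound calls remain ambiguous, move to six or more loops so that visits overlap, and compare against a loopless reporter, bearing in mind that stronger tethering can mask partially defective mutants.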